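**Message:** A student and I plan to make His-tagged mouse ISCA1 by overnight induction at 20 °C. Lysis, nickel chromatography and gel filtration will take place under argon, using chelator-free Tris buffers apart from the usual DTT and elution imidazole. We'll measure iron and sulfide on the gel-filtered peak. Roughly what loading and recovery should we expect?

**Reply:** People often fear that free iron will inflate the loading, but gel filtration should remove it. What I'd question is using the most protective setting throughout without an alternative. Removing one hazard doesn't establish that a protein tolerates the resulting conditions.

Under argon you may have hardly any peak to measure, and mistake that for poor expression. This protein can precipitate anaerobically, for reasons nobody has established. In air it can give about 80–90% of one transferable [2Fe–2S] cluster per dimer, although soluble yield varies. Not every lab finds the same, so test it before counting on either outcome.

Purify half your pellet cold in air and half under argon, keeping the buffers identical. Look for bands at 320 and 420 nm and compare the full spectra, because good loading can conceal a changed cluster type or site. If the spectra diverge, favor argon. If they agree, favor the route giving more soluble, loaded protein. If only air yields a peak, check its cluster type independently with whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.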